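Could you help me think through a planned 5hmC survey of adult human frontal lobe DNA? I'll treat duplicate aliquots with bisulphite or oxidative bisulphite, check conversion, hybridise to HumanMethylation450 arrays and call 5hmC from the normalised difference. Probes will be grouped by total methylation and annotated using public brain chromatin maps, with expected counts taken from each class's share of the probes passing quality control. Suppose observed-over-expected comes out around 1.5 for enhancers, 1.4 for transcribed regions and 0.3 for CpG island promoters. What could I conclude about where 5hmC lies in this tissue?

You could conclude that, among the CpGs assayed in adult frontal lobe, 5hmC is preferentially found in enhancers and transcribed regions and is strongly depleted at CpG island promoters. Sites with 5hmC are about 50% and 40% more frequent than expected in the first two classes, and about 70% less frequent in the third.

The array covers under 2% of genomic CpGs and favours promoters, so it is natural to ask whether its design could produce this pattern. That would be a problem if your expected counts came from each feature's share of the genome. Yours come from the probes passing quality control, so the excess of promoter probes is already built into the expectation. Grouping by total methylation likewise lets you compare 5hmC across methylation levels without the many unmethylated probes swamping the rest.

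The pattern also makes biological sense. Because 5hmC is made by oxidising 5mC, largely unmethylated island promoters have little of it, whereas enhancers and active gene bodies in brain undergo substantial TET-mediated oxidation.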